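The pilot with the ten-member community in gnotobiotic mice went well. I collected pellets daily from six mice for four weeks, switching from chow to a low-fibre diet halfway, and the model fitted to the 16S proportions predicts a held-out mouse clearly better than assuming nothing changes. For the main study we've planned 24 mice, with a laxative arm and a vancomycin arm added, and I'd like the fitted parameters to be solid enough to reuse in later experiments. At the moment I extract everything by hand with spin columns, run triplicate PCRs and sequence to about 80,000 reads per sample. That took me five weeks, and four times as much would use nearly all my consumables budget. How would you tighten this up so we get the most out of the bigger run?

Add absolute abundance first. Laxative and vancomycin can change total load, which a fit to proportions treats as constant. Growth rates can then mislead despite good forecasts, while interactions and especially treatment effects tend to hold up better.

1. Weigh pellets and add a fixed whole-cell spike-in before extraction, aiming for a few percent of baseline reads. Total 16S qPCR also works. Dry a paired pellet, since laxatives change water content. If loads divided by their mean have a variance near or above 1, reuse growth rates only from an absolute fit.
2. Pay for this with single PCRs and 10,000 to 20,000 reads, ample for ten members unless some are very rare.
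3. Extract in 96-well plates with bead beating, randomising samples and including blanks and a mock community. Validate on a dozen pilot samples first.
4. Sample twice daily just after each treatment starts and stops, and every two or three days on plateaus.
5. Use several cages per arm, and test predictions on held-out cages.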